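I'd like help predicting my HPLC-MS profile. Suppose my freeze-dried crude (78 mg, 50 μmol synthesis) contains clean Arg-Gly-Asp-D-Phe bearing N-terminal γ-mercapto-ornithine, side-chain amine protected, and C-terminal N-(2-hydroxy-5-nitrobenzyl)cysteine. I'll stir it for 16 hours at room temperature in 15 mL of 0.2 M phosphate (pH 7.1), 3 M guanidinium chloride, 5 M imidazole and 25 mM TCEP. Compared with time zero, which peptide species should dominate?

I read this as an intramolecular native chemical ligation. The hydroxynitrobenzyl cysteine undergoes an N-to-S shift near neutral pH, giving a thioester. The ornithine γ-thiol captures it, and the acyl group moves to the α-amine through a six-membered intermediate. Protection blocks the competing side-chain amine, TCEP keeps the thiols reduced, and imidazole assists acyl transfer.

Could chains join each other first? I get at most 3.3 mM peptide. Multimers would dominate only if the effective concentration of a chain's own ends were around that or lower. A pentapeptide containing glycine and D-phenylalanine turns readily, and reversible thioester exchange gives it repeated chances to close, so I expect little dimer.

I also wonder about hydrolysis in 5 M imidazole, but the tethered thiol should outcompete water. The slow N-to-S shift is more likely to leave some precursor at room temperature.

At time zero I therefore expect linear precursor, and at 16 hours mainly monomeric cyclo(mercapto-Orn-Arg-Gly-Asp-D-Phe), with its thiol free and side-chain amine still protected. Its mass will be the precursor's minus the released cysteine unit (about 271 Da if that is a simple amide), which should appear as a separate UV-active peak. Residual precursor, hydrolysed peptide (ring plus 18 Da) and dimer should be minor.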